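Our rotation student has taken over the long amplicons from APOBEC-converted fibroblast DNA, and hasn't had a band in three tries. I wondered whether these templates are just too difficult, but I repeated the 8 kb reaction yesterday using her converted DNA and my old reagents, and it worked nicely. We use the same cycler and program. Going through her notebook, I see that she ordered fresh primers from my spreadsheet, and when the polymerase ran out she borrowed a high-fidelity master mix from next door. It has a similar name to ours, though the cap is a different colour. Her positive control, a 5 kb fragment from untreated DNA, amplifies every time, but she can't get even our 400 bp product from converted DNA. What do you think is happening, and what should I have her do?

The borrowed mix is almost certainly the problem. Conversion turns cytosine into uracil, which stalls most proofreading polymerases unless they're engineered to tolerate it (Q5U versus Q5, for example). Her untreated control contains no uracil, so it works regardless.

Have her run the 400 bp reaction on converted DNA with both polymerases against both primer sets, plus a water blank.

- If failure follows the mix, reorder your exact enzyme.
- If it follows her primers, compare the order with your original tubes, looking for unconverted sequences or a spreadsheet error, and remake the dilutions.
- If your reagents also fail in her hands, set up a reaction together.

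Once that works, she can return to 8 kb, using converted DNA as her positive control. Do tell her that her conversion was good.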